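Enzymes that trim sugar chains are meant to make a protein's mass spectrum readable. In one antitrypsin variant, however, removing the outermost sugars also cancels the help that an inner sugar, fucose, gives to elastase binding. The fucose probably acts by moving those outer sugars into place.

Purification can likewise remove too much. Keeping only tidy trimers of the scaffold gephyrin discards larger assemblies that bind a shortened form of its partner, collybistin, without added lipid, probably through a self-contact suppressed in trimers. Either way, a cleaner preparation loses support that the interaction relies on.

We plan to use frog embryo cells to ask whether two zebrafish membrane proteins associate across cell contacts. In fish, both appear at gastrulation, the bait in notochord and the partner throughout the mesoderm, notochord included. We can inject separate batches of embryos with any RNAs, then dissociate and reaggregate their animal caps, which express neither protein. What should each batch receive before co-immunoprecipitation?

The cleanest arrangement, one RNA per batch, would remove the partner that normally lies beside the bait in notochord cells. That partner might matter as the outer sugars or extra gephyrin subunits do. Whether it does is unknown for this pair, but omitting it risks a repeatable blank for a real complex.

Here the restored component must also be distinguishable from the one being measured. Inject one batch with tagged bait plus Myc-tagged partner, a second with bait alone, and a third with HA-tagged partner. Reaggregate each of the first two with the third, precipitate the bait and blot for HA. Compare against no-bait, uninjected-neighbour and pooled-lysate controls. HA recovered only with the doubly injected cells would indicate that the bait needs its own partner to engage a neighbour's.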